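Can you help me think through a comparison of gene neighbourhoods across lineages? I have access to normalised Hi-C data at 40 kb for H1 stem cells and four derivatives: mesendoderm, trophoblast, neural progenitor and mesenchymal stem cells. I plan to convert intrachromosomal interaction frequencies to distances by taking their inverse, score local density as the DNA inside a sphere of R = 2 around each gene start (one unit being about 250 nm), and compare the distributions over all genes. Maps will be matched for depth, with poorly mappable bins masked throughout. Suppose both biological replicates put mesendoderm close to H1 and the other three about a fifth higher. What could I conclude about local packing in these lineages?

If I picture myself as a gene start, my neighbours drift in and out until fixation captures a moment. Provided that happens promptly, later handling shouldn't change my lineage's signature much. In H1, though, I spend more time being replicated than I would in a slower-cycling derivative. That could contribute to the difference, but it is part of living in that lineage, so it limits my explanation more than my description.

I also wonder about the radius. A sphere of roughly 500 nm pools many bins, and a modest change should move all five scores together. Reversing a replicated gap of a fifth would need the contact curves to cross sharply nearby, which seems unlikely, although much larger scales could differ.

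Finally, normalised Hi-C records how my contacts are shared out, so it can miss uniform swelling or shrinkage. Matched depth and masking make the relative comparison reasonable, but the nanometre scale remains approximate.

I would conclude that, at this scale, trophoblast, neural progenitor and mesenchymal cells have gene neighbourhoods about a fifth denser by this contact-based measure, while mesendoderm remains H1-like. I would need imaging before quoting that as a 20% rise in physical DNA concentration.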